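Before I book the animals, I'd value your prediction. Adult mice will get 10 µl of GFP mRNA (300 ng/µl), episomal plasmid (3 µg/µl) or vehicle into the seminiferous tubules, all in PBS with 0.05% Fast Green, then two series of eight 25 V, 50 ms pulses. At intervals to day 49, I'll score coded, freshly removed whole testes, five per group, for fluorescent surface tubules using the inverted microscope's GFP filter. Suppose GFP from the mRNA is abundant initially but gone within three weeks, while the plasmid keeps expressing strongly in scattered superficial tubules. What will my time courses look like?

If these curves turned out wrong despite clean vehicle controls, I would first look for fluorescence that arises only in the nucleic acid groups. Testis does autofluoresce, particularly from lipofuscin in Leydig cells and macrophages, but that signal is mainly interstitial and looks quite different from a bright length of tubule. Your vehicle testes share the age, injection, pulses and Fast Green, so they reveal that background, and the dye itself absorbs mainly in the red. What they cannot reproduce is extra injury from 30 µg of plasmid or 3 µg of mRNA. To prolong either curve falsely, however, that injury would have to produce tubule-shaped fluorescence rivalling strong GFP. Dull, broad-spectrum patches are much more likely, and a glance through the red filter would help identify them.

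The other thing the controls cannot see is expression too deep for surface imaging. That would matter if you were estimating total transfection, or if the persistent cells were buried. Here the plasmid expresses strongly in superficial tubules and the early mRNA signal is abundant, so both should be visible. Turning each testis over will help you find scattered patches. At worst, the last faint mRNA signal will sink into background somewhat before the protein has entirely gone.

I expect your time courses to follow the underlying expression. The mRNA testes should show many fluorescent tubules within about a day, then fade to vehicle levels by around day 21 and stay there. The plasmid testes should show patchy, bright tubules from the first few days through day 49, with some scatter because each time point uses different animals. Vehicle testes should have a dim background and essentially no positive tubules. The design should distinguish transient from persistent expression, so I would book the animals.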